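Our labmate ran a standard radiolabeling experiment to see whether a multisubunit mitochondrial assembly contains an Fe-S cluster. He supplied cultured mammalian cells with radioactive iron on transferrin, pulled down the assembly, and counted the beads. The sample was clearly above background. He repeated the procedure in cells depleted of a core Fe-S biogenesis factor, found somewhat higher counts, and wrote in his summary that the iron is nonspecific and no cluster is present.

His conclusion does not follow, because a true cluster carrier can behave this way. Cells lacking core biogenesis sense a shortage of iron and take up more. Much of it ends up in mitochondria, probably in aggregated form, and can be carried through a pull-down.

The repeat should target the subunits thought to hold the clusters, with every site covered. This can remove bound iron without disturbing iron regulation. He should tag a subunit that supplies no ligands and include an irrelevant mitochondrial protein bearing the same tag. Two transfections three days apart are workable, with label added on day three, bait induced on day four, and cells collected on day six.

Before comparing beads, he needs similar lysate ⁵⁵Fe per milligram in all samples. Bead counts normalized to input that sink toward the irrelevant bait would then support specific binding, with blots revealing any loss of bait or partners.

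Evidence for this pitfall is limited and mixed. He can test it by counting lysates and irrelevant-bait beads under his original knockdown.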